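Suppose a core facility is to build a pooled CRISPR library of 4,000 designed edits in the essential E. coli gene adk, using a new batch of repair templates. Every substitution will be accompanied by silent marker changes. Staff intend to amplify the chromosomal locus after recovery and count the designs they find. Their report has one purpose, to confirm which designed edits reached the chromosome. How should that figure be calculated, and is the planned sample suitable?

A hasty decision to passage this library first would misreport successfully made edits as construction failures. The reason follows from how a read arises.

1. A design must first be written into the chromosome. Call the number of cells initially carrying it N. The edit was made if N is above zero.

2. Those cells then compete with the rest. Assume, for simplicity, a constant relative growth effect s per generation. After g generations, the edit's frequency is f(g) = f(0) × 2^(sg), where f(0) is proportional to N and s is negative for a harmful edit.

3. With R total reads, the expected count is R × f(g). Detection therefore depends on both construction and subsequent growth.

4. If the question were tolerance, the growth term would matter. Some edits in essential genes are visible at recovery and disappear later, to differing degrees among libraries. The default then is to passage all libraries for about 15 more generations and score them together. That is a workable convention without proven greater accuracy, and it may lose viable slow growers.

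5. This facility asks only whether N was above zero. Neither s nor g can change that fact. Extra growth just gives a harmful edit more time to fall out of view, so the recovery sample is the appropriate one.

6. To establish that an edit was installed, count only chromosomal reads carrying both the substitution and its silent markers. Divide the number of designs detected by 4,000 to obtain the confirmed fraction.

7. Some edits may already be gone at recovery, so list undetected designs as unconfirmed. Calculate the detected fraction of designed synonymous edits as well, since it estimates coverage with little interference from damage to the protein.

The facility should sequence after recovery as intended and report the detected designs as installed.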